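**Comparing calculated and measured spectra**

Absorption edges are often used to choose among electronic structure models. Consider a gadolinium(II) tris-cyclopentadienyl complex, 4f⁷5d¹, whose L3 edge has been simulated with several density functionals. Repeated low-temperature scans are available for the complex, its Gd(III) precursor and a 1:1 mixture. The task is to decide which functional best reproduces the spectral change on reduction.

The added electron occupies a 5d orbital, and this determines how the experimental benchmark must be checked. Such an electron lowers the white line, the main absorption peak, by about 1 eV at most, against 7–8 eV for a 4f electron. A sample that oxidized in the beam therefore gives a plausible spectrum, and ranking against it would favor functionals that predict too little change.

Establish the oxidation state from curvature first. Place the normalized spectra on one energy grid and calculate their second derivatives. Smooth them equally, and only enough to make the precursor's features reproducible. Besides the deep minimum of the white line itself, the precursor has another about 2–3 eV below the peak. This marks a shoulder that is weakened in the mixture and lost on reduction.

Accept the reduced spectrum as predominantly Gd(II) when it lacks this minimum and both references show it at comparable noise. Exclude later scans in which it grows, and only then rank the calculations. The check is qualitative. The shoulder's assignment to a 2p→5d transition is also tentative, so agreement with that assignment should not decide the ranking.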